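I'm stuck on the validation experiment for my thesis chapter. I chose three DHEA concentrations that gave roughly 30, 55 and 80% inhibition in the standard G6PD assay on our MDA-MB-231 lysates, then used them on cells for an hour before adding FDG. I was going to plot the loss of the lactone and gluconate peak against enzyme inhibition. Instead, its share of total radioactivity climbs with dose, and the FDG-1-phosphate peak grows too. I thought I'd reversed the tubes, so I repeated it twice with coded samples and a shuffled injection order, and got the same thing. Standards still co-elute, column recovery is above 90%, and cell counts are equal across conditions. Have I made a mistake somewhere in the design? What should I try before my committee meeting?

Your result looks real. The weak point is assuming that inhibition measured with glucose-6-phosphate predicts what happens to FDG-6-phosphate, a much poorer substrate. DHEA can raise both your peaks even where G6PD knockdown lowers the lactone and gluconate. This may not hold in every line, so check yours.

1. Recalculate peaks as absolute, decay-corrected activity per cell today. DHEA can raise or lower uptake, so shares alone can mislead.

2. Repeat your lysate assay with FDG-6-phosphate and glucose-6-phosphate side by side (30 mM, with 0.6 mM NADP+), across your DHEA doses, following 340 nm. Baseline FDG-6-phosphate oxidation may be undetectable. Opposite responses suggest a substrate-dependent effect, which you could test with purified G6PD.

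3. If the rise needs intact cells, suspect greater substrate supply or rerouting (fitting the FDG-1-phosphate increase), or slower product removal. Either way, knock down G6PD and H6PD separately, with and without DHEA, to see which makes the peak. G6PDi-1 cannot replace this, since it can cause the same rise.

Bring the first two and your coded repeats to committee, and propose knockdown as the replacement validation.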